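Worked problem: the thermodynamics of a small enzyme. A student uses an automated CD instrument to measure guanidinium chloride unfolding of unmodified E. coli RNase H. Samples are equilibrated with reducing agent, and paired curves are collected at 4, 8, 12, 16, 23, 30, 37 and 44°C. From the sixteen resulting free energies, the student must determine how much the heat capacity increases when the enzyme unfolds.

The fitting range must be settled before any parameter is trusted. For this enzyme, two-state analysis yields free energies that form a shelf below about 15°C. Since ΔCp measures how sharply the stability curve bends, a regression through the shelf underestimates it. One cysteine is required for the anomaly, yet reductant does not abolish it. Its mechanism remains unresolved, and the boundary should not be assumed for other proteins.

Begin with the 16–44°C data and the relation

ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)],

where T is absolute temperature, Ts locates the maximum, and ΔHs is the corresponding enthalpy. Extend the curve and its prediction band down to 4°C. Cold measurements that consistently fall outside the band, allowing for replicate error, are plotted but not fitted. Those that follow the curve are restored.

Next, tabulate ΔCp against the lowest temperature included. An estimate that grows and then holds steady supports the cutoff. Present this table with the residuals and a bootstrap interval, since the interval alone cannot disclose bias.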